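A proteomics researcher would naturally assume that an acid which kills every bacterium has also opened it fully. Yet in Staphylococcus aureus, trifluoroacetic acid kills completely while giving far fewer identified peptides than mechanical breakage, possibly because the wall partly survives.

A microscopist might likewise take dim cells deep inside a flatworm to contain little of the RNA being stained. They label more brightly after a clearing treatment, which perhaps opens up the fixed tissue.

In both, something present is undercounted, apparently for lack of access.

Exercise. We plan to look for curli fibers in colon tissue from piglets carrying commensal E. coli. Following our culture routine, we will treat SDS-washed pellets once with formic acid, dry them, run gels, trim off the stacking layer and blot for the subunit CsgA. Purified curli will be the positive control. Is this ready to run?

Solution. A routine for exposed targets is being applied to embedded ones, which tend to respond incompletely. Colon debris might impede the acid, like the wall or the worm's body above, giving false negatives beside a perfect control.

Run a pilot first. Salmonella curli in mouse gut can resist one treatment and lodge in the well, whereas three release monomer and dimer. Whether piglet samples do so is unknown. Compare equal aliquots after zero, one and three rounds, each using 500 µL of fresh 90% formic acid, an hour at −80°C and a day's lyophilization. Leave the stacking layer and wells on, and adopt three rounds if they move more signal into the bands.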